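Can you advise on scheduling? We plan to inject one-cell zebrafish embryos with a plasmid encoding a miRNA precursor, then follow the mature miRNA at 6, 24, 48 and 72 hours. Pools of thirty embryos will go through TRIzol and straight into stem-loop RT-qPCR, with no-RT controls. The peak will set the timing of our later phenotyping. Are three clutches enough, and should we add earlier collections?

Both decisions depend on what the curve represents. You are supplying a template and following its product, while the amounts of both change. Whenever a measurement can respond to either, the time course blends their histories. Replication reproduces that blend, and an omission control overlooks it if both signals need the omitted step.

In your embryos, injected plasmid will probably be most plentiful relative to total RNA early on. Any that reaches the assay could lift those points and move the apparent peak forward, so you would phenotype at the wrong time. This inflation is established in transiently transfected cells, for only a few assays. In embryos it is a suspicion to test.

Stem-loop assays can mistake precursor-encoding DNA for mature miRNA, hydrolysis probe or not. A clean no-RT control is no assurance, since most of the false signal needs reverse transcription, probably because the enzyme accepts DNA as well.

Use one pilot clutch to settle this. At each time, digest 5 µg RNA with 4 units of DNase I in 20 µL at 37°C for an hour, alongside a mock aliquot. Add EDTA to 5 mM, heat at 75°C for 10 minutes, remeasure and reverse transcribe 10 ng. If DNA contributes, treatment should raise the target-minus-reference ΔCt. Choose collection times from the treated curve, then estimate replicate needs from treated samples of several clutches.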